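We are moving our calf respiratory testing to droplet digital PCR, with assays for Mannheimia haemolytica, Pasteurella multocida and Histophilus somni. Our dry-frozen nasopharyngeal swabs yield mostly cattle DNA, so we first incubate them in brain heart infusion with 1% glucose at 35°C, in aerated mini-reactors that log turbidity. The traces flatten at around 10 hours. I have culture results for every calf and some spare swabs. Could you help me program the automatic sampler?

Turbidity mainly follows the most abundant bacteria, so a minority species can keep multiplying under a flat trace. H. somni can do this in aerated swab broth, despite its textbook need for CO₂ and supplements. Expect it and P. multocida to peak near 14 hours, although M. haemolytica levels off near 8. Triggering the sampler on the plateau could leave you with severalfold less H. somni signal.

Program a fixed time, chosen this way.

1. Incubate spare culture-positive and culture-negative swabs individually in 14 mL of your broth.
2. Pellet 1 mL at 0 hours and every two hours from 8 to at least 16.
3. Run all three assays on equal DNA inputs, avoiding droplet saturation. The counts then reflect each target's share of the DNA.
4. Plot each species with positives and negatives apart, since pooling can bury an uncommon target's rise.
5. Select the hour when the targets are jointly highest in positives and clear of the negatives.

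The 14-hour expectation rests on few animals, and your reactors may aerate differently, so let your curves decide.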